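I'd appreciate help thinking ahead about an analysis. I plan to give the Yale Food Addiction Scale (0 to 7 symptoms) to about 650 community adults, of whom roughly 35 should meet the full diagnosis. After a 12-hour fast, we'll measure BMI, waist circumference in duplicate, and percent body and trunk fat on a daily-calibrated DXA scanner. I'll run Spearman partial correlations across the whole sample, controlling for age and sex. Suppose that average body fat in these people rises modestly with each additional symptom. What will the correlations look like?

A Spearman partial correlation responds to whether people ranking higher in symptoms also rank higher in fatness, once age and sex are accounted for. DXA measures fat separately from lean tissue, and the adjustment handles the most obvious alternative sources of a signal. With no relationship, coefficients should lie within roughly 0.08 of zero.

The 35 diagnosed people could conceivably create a trend that looks population-wide. However, they make up only about 5% of the sample, and ranking limits their leverage. Even if they were all near the top for both symptoms and fat, they would generate a correlation of only roughly 0.15 on their own. Here fat is supposed to rise with each symptom, so the other 615 also contribute. Ties at low symptom counts will weaken the coefficients somewhat, but should not erase the trend.

The correlations should therefore be positive and small to moderate, roughly 0.15 to 0.3 depending on the slope, for percent body and trunk fat, with similar values for BMI and waist. At this sample size they will probably be statistically significant, despite wide individual scatter. Omitting the diagnosed group should shrink them somewhat while leaving them positive.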